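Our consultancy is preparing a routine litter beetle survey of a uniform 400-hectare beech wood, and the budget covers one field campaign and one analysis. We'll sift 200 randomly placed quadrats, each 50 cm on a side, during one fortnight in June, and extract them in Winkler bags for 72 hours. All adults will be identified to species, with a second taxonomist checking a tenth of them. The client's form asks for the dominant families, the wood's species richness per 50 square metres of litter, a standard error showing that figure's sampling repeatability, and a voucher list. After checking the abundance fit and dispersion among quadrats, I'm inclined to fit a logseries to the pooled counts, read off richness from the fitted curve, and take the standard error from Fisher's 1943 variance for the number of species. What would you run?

Your 200 quadrats total exactly 50 square metres, so the richness requested is the number of species you actually find. A logseries fitted from total individuals and species returns that same number at your sample size. There is no extrapolation to go wrong, and the model matters mainly for the standard error.

The question is whether Fisher's variance describes the kind of repetition the client means. It approximates how the species count varies when you sample the same community again, with each species keeping its underlying abundance. For a large catch it approaches alpha times the natural log of two, so an alpha of 30 would give a standard error near 4.6 species. Larger logseries variances that also redraw the species' abundances describe variation among hypothetical woods, which the form does not ask for. A simple quadrat bootstrap would be no improvement, since it can only lose species already caught and is likely to understate the turnover of rarities.

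The formula assumes independently sampled individuals, whereas your beetles arrive in quadrat-sized batches. That is a real risk, but clumping in common species hardly matters because they will appear in every repeat. What matters is whether rare species cluster together in a few rich patches. With 200 random quadrats in a uniform wood I would expect a modest effect, and your planned fit and dispersion checks should expose a serious one. Season and Winkler efficiency limit which beetles are counted, but would apply equally to a repeat under the same protocol, while the second taxonomist gives a reasonable check on identification.

I would run what you propose, including the checks already planned. Report the figure as adult species extracted from 50 square metres of litter in June, with Fisher's standard error as its approximate sampling repeatability, and take the dominant families and voucher list from the same identifications.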